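A bacterial sensor kinase is mutated, its downstream reporter behaves normally, and a hurried reader calls the residue unimportant. Yet the purified enzyme may be badly impaired, since a remnant of activity drives the whole response. Any output that saturates early can conceal a large loss.

**Exercise.**

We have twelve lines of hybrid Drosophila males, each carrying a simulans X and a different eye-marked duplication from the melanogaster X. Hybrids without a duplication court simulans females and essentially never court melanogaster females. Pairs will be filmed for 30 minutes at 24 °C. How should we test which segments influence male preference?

**Solution.** The starting behaviour is already at its limit, and a response at its limit can stay there while its cause weakens considerably. Aversion corresponds to kinase activity, the duplication to the mutation, and refusal to the reporter. Melanogaster females probably present several redundant deterrents, so a segment that overrides one would still give no courtship and be discarded.

We cannot purify an aversion, so we soften the stimulus. Split each line's males evenly between simulans females and F1 hybrid females, after a pilot confirming that F1 females are disfavoured but sometimes courted. Allow about 80 males per target per line. Subtract the fraction courting simulans from the fraction courting F1 females, and look for positive differences. Make this comparison within each line, with the other lines as reference, because duplication carriers court much less than duplication-free males.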